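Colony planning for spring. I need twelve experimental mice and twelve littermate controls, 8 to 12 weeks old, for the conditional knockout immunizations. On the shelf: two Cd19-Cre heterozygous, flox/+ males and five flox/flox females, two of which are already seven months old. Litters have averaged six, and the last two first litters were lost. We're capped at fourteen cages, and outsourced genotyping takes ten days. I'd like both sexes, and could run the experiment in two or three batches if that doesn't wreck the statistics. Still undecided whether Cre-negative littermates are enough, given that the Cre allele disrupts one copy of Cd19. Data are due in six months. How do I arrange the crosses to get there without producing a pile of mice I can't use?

Breed all five females now, since an extra generation would squeeze your deadline. Use Cre-positive flox/+ littermates as controls because they match Cd19 dosage. Knockouts and controls should each be a quarter of pups, unless your gene is linked to Cd19 on chromosome 7.

1. Set up two trios and rotate the fifth female through, reserving three cages for breeding and eleven for weanlings.
2. Aim for ten surviving litters, about 60 pups, by week 12. Provide nesting material, leave newborns undisturbed, and replace females not pregnant within a month.
3. Biopsy by day 10 so genotypes arrive before weaning.
4. Immunize in three batches, balancing genotype and sex, and include batch in the analysis.

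Keep several Cre-negative flox/flox littermates too. If they differ from your controls, Cre-only mice will separate Cd19 effects from target haploinsufficiency.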